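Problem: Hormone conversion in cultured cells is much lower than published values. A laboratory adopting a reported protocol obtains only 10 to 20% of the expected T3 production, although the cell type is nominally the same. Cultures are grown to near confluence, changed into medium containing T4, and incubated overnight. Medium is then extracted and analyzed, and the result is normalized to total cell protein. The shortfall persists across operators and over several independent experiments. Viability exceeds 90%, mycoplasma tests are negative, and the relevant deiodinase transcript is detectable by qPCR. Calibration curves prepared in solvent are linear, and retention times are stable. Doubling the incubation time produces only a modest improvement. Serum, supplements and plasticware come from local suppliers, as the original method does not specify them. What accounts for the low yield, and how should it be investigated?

The likeliest cause is the serum, through low selenium or strong T4 binding, although analytical loss is quickest to exclude.

1. Selenium may be limiting. Deiodinases are selenoproteins, so transcript does not guarantee active enzyme. Add 100 nM sodium selenite for three days before assay.
2. Free T4 may be too low. Compare the present medium with serum-free medium containing 0.1% BSA, and measure T4 in cell-free wells to reveal stock errors or adsorption.
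3. T3 may be lost in extraction or its signal suppressed, which solvent calibration cannot reveal. Spike medium before and after extraction. A low result only in the first indicates extraction loss, while low results in both indicate suppression. Use isotope-labeled T3 and matrix-matched calibrators.
4. Enzyme activity may be low for other reasons. For D2, excess T4 accelerates degradation, so try a concentration series. Also match the published passage number and differentiation state.
5. D3 may be consuming T4 and T3, consistent with the modest gain over time. Look for reverse T3 and 3,3'-T2, and shorten the incubation if they accumulate.

Run the spike test first, then cross selenium supplementation with serum removal in one experiment, sampling at 4, 8 and 24 hours. If neither helps, compare lysate activity with a positive control, and request the originating laboratory's cells and serum.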